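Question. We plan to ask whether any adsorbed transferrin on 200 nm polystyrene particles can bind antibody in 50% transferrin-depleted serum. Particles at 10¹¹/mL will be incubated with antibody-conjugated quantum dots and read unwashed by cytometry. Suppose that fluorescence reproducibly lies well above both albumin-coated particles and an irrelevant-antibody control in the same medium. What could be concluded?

Model answer. The assay detects its target by binding in a crowded mixture, where bystander molecules can cover sites and make them seem scarce. That may well happen here. Even depleted serum lowers labelling of such particles to roughly 5–20% of the buffer level, probably because loosely associated proteins obstruct the probe.

To mislead us, however, this effect needs a conclusion that rests on the signal's size or absence. Our question is whether any binding occurs, and the supposed result is positive. Covering sites can weaken specific labelling but cannot create it, and the two controls account for nonspecific sticking.

The straightforward reading therefore stands, with no further controls for screening. At least some transferrin epitopes on these particles are accessible to this antibody in 50% depleted serum.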